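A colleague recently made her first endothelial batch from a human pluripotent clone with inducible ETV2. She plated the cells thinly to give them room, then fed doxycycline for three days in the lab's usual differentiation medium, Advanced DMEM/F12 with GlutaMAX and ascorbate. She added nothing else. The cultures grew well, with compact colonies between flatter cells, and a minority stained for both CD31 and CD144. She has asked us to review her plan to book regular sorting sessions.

Repeat the induction in plain DMEM/F12 on a nearly confluent monolayer before booking the sorter. Her conditions suit small-molecule mesoderm differentiation but convert poorly with ETV2 alone, and the compact colonies are probably unconverted cells. Advanced DMEM/F12 contains insulin, which reduces purity, though that is only part of the explanation. Seeding more heavily in the same medium is unlikely to be enough.

She should put about 2 million single cells into each Matrigel-coated well of a six-well plate, in mTeSR with 10 µM Y-27632. A day later, she should check confluence, rinse, and switch to plain DMEM/F12 with 1 µg/mL doxycycline, changed daily. Serum, growth factors, ITS and standard B-27 must stay out.

An Accutase harvest at 72 hours should be more than 95% double-positive, but she will recover fewer cells than she seeded. Good growth is therefore a poor guide to success here. Because experience covers few clones, she should try 1, 2 and 3 million cells per well in three separate runs, recording both purity and cell recovery.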